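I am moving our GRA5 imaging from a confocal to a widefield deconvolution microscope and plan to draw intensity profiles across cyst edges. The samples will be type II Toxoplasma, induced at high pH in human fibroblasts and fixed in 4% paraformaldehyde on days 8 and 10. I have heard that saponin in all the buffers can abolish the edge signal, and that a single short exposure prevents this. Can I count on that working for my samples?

Yes. Those are the cysts, ages and fixation for which a short exposure preserves peripheral GRA5. The loss occurs during staining, so changing microscopes alters neither the problem nor the remedy. With saponin always present, expect over half of your ten-day cysts to lack the edge signal, and deconvolution cannot recover it. Extraction is the leading explanation, ahead of interference with antibody binding.

Limit fixation to 10 minutes and quench with 0.1 M glycine. Add 0.01% saponin for 10 minutes, wash it away, and check that your block, antibody diluents and washes contain no detergent. Dolichos lectin will stain the wall at both your ages, giving you a reference for aligning profiles. Its failure after this treatment concerns cysts aged one to three days.

Be more reserved about the middle of each profile, where a low reading could reflect poor antibody access. Prepare an extra coverslip with continuous saponin to view the interior, bearing in mind that its puncta may have been shifted there. Take your edge measurements from the briefly exposed samples.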